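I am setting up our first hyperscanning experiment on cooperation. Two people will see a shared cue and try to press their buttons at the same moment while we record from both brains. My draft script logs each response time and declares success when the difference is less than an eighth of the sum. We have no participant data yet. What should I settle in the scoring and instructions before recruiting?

Make haste costly. As written, your game rewards two people who simply react immediately, because fast reactions naturally land close together.

Convert each response time below 1.6 s to (exp(RT) − 1)/2.5, with RT in seconds, and leave longer times alone. Add the two values and divide by eight. The unconverted gap must fall below this margin.

Say, "The task is harder if you respond fast," without explaining the calculation or where it changes.

This has not worked uniformly across labs. Pilot racing against deliberate coordination, and smoothly tighten the fast margins if racing wins as often.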